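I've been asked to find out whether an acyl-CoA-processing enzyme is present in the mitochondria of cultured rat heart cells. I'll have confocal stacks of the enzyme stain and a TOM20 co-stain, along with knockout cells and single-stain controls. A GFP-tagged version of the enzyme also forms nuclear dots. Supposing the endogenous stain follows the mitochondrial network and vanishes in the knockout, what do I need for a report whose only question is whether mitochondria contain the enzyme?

The usual approach is to read location from antibody staining, and its flaw is that an unstained structure may still contain the protein. One p32 antibody, for instance, stains an overexpressed fusion elsewhere while missing its nuclear puncta. If I meant to call this enzyme absent from nuclear dots, I would first test my antibody and protocol on dots marked by the fluorescent fusion.

But I am only being asked about mitochondria, and my answer would rest on a positive, specific signal. An unseen nuclear pool would not change it, so that extra test has no bearing on this job.

I'll stain normal and knockout cells together and image them at identical, unsaturated settings. I'll use the single stains to rule out bleed-through, compare the enzyme with TOM20 in individual optical sections, and repeat on independent cultures. I'll leave the word "exclusively" out of the report.

If the signal follows the mitochondria and disappears in the knockout, I'll report that the enzyme is present in mitochondria.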